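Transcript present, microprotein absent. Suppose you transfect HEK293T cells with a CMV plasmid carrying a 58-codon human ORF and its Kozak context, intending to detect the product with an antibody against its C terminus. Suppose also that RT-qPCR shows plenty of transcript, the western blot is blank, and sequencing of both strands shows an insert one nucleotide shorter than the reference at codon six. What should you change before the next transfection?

Repair the clone. A correct insert can also give mRNA without detectable protein: the bare SEP53BP1 ORF does so in HEK293T cells, and the remedy there is its full native leader with the upstream AUGs mutated. Your insert, however, lacks a base at codon six. Ribosomes starting at its AUG leave the intended frame long before the epitope, and no leader can correct that. Restore the missing nucleotide or pick a correct colony, sequence the whole insert, and repeat the transfection with the same minimal design.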